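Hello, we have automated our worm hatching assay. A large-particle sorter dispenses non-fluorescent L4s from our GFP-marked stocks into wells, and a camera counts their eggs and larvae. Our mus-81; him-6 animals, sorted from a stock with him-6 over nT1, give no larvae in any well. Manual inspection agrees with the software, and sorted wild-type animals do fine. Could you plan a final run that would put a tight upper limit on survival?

Spend that run on a second stock. Perfect sorting removes balancer carriers, but the parental balancer can still affect your result, and extra wells only repeat that history. Expect zero through nT1, but about 15–20% viability through hT2.

Build mus-81/hT2; him-6 with GFP-marked hT2, sort first-generation non-green L4s, and image both stocks' broods together. Calculate hatched over laid separately for each. The discrepancy is unexplained and could involve background, so check unbalanced propagation with genotyping, and test a second allele. Report both routes, and label any upper limit as specific to its stock.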